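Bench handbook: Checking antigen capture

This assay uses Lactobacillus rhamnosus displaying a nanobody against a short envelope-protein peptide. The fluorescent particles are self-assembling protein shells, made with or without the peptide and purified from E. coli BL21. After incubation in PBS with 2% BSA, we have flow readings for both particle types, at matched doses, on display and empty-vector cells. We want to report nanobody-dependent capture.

Keep the BSA buffer and subtract background as usual. Control particles can overstate background when they carry mammalian producer-cell glycoproteins, which probably bind bacterial lectins. These shells come from E. coli and lack such glycoproteins, so a competing sugar is unnecessary.

1. Check that peptide-free shells label both strains similarly, because this tests whether display changes general stickiness.
2. Subtract the empty-vector percentage from the display percentage for peptide-bearing shells, which isolates the nanobody's contribution.
3. Report all four readings so that others can judge specificity.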